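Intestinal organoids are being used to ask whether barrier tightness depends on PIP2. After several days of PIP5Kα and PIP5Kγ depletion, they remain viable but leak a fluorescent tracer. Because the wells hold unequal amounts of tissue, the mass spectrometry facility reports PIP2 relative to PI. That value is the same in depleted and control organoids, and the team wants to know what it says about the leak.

Measure PI per cell first, because the reported value cannot be interpreted without it.

A lipid's signal is proportional to cell number × amount per cell × recovery. Dividing by its internal standard removes recovery. Dividing corrected PIP2 by corrected PI then removes cell number. Comparing depleted with control tissue and rearranging gives:

PIP2 fold change per cell = ratio fold change × PI fold change per cell.

An unchanged ratio therefore shows only that PIP2 followed PI. Were PI at 0.7 of control, PIP2 would be too. Sustained double depletion can lower PI in living cells, though evidence from a cell line cannot settle what organoids do.

Compare standard-corrected PI per counted cell in matched wells, and retain the ratio only if the confidence interval excludes an important shift. Otherwise use counts as the denominator, which adds their error. Resolving a fractional change d at 80% power takes about 16 × (CV/d)² replicates per group, CV being the control coefficient of variation. If that is out of reach, the PIP2 change is undetermined. Turn to graded PIP5K inhibition for about 30 minutes and verify PI afresh.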